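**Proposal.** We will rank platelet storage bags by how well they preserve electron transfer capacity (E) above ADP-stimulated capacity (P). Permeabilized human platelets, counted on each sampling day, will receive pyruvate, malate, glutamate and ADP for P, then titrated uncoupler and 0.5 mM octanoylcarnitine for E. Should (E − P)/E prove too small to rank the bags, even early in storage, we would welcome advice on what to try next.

**Review.** Platelet loss during storage is the obvious concern, but you count each sample, and cell number cancels from your ratio anyway.

My concern is that two things change between the readings being compared, and one is assumed to be at worst neutral. If a supposedly helpful addition actually slows a process, it eats into the gain from the other change. A small difference can vanish or reverse.

Here only E is exposed to octanoylcarnitine, which at 0.5 mM can lower uncoupled flux in human platelets on NADH-linked substrates. Neither the mechanism nor the size is established. You also need succinate, since healthy platelets have essentially no margin on NADH-linked substrates alone; even with combined substrates it is only about a fifth, with wide scatter, so a modest loss to octanoylcarnitine could make every bag appear to exhaust the reserve.

The first thing to try is therefore to leave octanoylcarnitine out. Measure both P and E on pyruvate, malate, glutamate and succinate, and titrate the uncoupler again if any substrate follows it. If E still falls clearly below P, examine drift and uncoupler dose before blaming storage. Should fat oxidation matter to the ranking, run a parallel, coupled chamber with ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c, and report the increase over the low-malate flux.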